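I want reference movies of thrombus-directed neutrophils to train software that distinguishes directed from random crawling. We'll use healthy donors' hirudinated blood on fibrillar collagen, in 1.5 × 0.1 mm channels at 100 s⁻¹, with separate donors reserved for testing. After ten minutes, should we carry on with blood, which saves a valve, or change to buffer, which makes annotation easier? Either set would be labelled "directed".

Overfitting to individual donors is the standard concern, and your reserved donors will already expose that.

The choice matters because one option shuts down a process while assuming that its influence persists. Some objects attract cells through what they are currently doing. Deprive such an object of its input and you keep the landmark, but may lose the attraction.

A thrombus appears to be such an object. While collecting platelets, it probably sheds an attractant, still unidentified, that trails downstream and leads neutrophils towards it. After blood is replaced by buffer, healthy cells slow and their upstream preference disappears, even with calcium and magnesium supplied. The evidence on how much they slow is thin. Still, your clearest movies would show undirected movement under the label "directed", and because the test set would share the mistake, it couldn't correct you.

Carry on with blood, because the behaviour you want occurs while it flows and the thrombi enlarge. Your channels need 15 µL/min, so load 0.45 mL plus dead volume for ten minutes of formation and twenty of imaging. Use the blood within three hours, with 1 µM DiOC6 and 2 µg/mL Hoechst added directly. Have the annotators redraw thrombus boundaries at successive times and separate rolling cells from crawling ones. Individual cells often wander, and not every healthy donor gives a clear result, so apply "directed" to populations of tracks, and only when they show an upstream bias and lie closer to thrombi than random tracks matched in length and speed.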